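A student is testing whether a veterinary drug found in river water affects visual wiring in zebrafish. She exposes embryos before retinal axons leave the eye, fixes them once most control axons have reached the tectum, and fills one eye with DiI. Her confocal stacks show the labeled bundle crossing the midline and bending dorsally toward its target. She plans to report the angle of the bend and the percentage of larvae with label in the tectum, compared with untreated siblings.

**Question 1. If both scores match the controls, can she conclude that guidance is intact?**

No. Both scores describe the axons that succeeded. When guidance fails at a choice point, many axons may stop there while the others turn correctly and arrive. Nothing strays, the angle is ordinary and the tectum contains dye. The visible sign of this partial stall is a bundle that becomes thinner after the bend.

**Question 2. What should she measure?**

She should first use pilot controls to define landmarks for the bend, a rule for the bundle's edges and an endpoint short of any normal branching. With the files coded and identically oriented, she measures W1, the width at the bend, at right angles to the fibers. She then measures W2, the greatest width between the bend and the endpoint.

Her main test compares W2/W1 between exposed larvae and siblings. Every well-filled larva belongs in it, even if its tectum is innervated. A bundle that reaches the bend and goes no farther scores zero, while one that never gets there is counted separately. Angle, straying and loose bundling get their own columns, since the ratio can miss a wrong turn.

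**Question 3. What would she need to check if the ratio fell?**

She should confirm that W2 shrank, because swelling at W1 also lowers the ratio. She should look for endings gathered at the bend. If they are strewn along the route, older larvae will help test for slow growth. The drug reaches both axons and brain, so locating its action would take further work, such as blocking its target in the brain alone and assaying local cues.

She cannot convert the ratio into a percentage of stalled axons. Its support also comes from a single turn in frogs, so she should verify that untreated fish give consistent values.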